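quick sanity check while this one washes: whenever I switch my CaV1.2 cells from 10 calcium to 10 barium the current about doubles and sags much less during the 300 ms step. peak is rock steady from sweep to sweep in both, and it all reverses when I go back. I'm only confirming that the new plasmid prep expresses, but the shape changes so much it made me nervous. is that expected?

Yes, that's just what CaV1.2 should do, and your prep is expressing. Steady peaks and a change that fully reverses also tell you the recording is healthy.

- The current doubles because barium binds less tightly than calcium in the pore and passes through faster. About twofold is typical for this channel.
- The sag shrinks because you've removed most of the calcium-dependent inactivation. Incoming calcium binds calmodulin tethered to the channel and promotes inactivation, while barium does this very poorly. The slower decay that remains is mostly voltage dependent, and its speed depends a good deal on which beta subunit you cotransfected.
- You may also see the peak of the current-voltage curve sit around 10 mV more negative in barium, largely because the two ions affect membrane surface charge differently. That means the exact ratio you get depends on your test voltage, so don't worry if it differs from someone else's number.

The change in shape is useful evidence in itself, since it shows that the channels have their normal calmodulin regulation. It persists with EGTA in the pipette because calmodulin sits so close to the pore that it catches calcium before the buffer does.

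For a plasmid check, you don't need any further controls. Once this wash finishes, save the calcium, barium and return traces, and note the test voltage and cell capacitance. If a few cells give a current density in the same range as your old prep, go ahead and use it.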